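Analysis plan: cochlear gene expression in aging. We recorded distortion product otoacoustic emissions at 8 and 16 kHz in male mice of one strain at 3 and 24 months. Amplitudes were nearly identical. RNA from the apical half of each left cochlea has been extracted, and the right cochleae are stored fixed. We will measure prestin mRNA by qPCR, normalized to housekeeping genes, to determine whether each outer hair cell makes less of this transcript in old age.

The RNA comes from the apex, where well-hearing mice can lose outer hair cells first. Emissions can stay nearly youthful with half to three quarters of these cells missing at the matching place. Cell loss alone could therefore lower prestin mRNA, and housekeeping genes expressed throughout the tissue would not correct for it.

Before interpreting the qPCR, we will label right-ear whole mounts with phalloidin and myosin VI antibody. We will count inner and outer hair cells separately in 100 micrometer fields at recorded distances from apex to base, adding fields where loss is patchy. Percent survival will be 100 × old density / mean young density at the same place.

We will then compare relative prestin expression with outer hair cell survival averaged over the region used for RNA. If both fall by a similar proportion, we will not claim reduced expression per cell. Low counts will prompt checks of neighboring fields and frequency mapping, but normal emissions will not overrule them. If counting fails, we will report expression per tissue sample only.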